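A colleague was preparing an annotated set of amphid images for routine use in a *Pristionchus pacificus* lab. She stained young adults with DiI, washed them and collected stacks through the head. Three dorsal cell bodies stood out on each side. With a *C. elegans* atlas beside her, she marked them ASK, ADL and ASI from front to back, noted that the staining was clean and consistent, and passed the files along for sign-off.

Matching the row to the familiar atlas is what nearly anyone would try first, but here it probably misnames every cell. In *P. pacificus*, the putative ADF takes up DiI and ASI does not. With a cell added at the front and another missing at the back, the row looks unchanged but most likely reads ADF, ASK, ADL. Consistent staining cannot expose this error, because every animal shows the same shift.

The images are usable, and I would redo the annotation in this order.

1. Find ADL from its axon, and spend most of the effort here. It is the only one that bypasses the amphid commissure, reaching the nerve ring laterally and sending branches dorsally and ventrally. I expect it to lead to the cell now marked ASI. A single cilium does not count against this assignment, even though *C. elegans* ADL has two.
2. Run a DiO stain. Among these amphid neurons it fills only ADL and the more ventral ASJ, so it should mark the back of the row. Count forward to ASK and then ADF.
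3. Compare DiI with reporters established in this species. *Ppa-odr-7* should overlap the front cell and also show the more ventral AWC. *Ppa-odr-3* should overlap the middle cell and also show the putative AWA.
4. Annotate the tips last. The front cell should have a large, uneven swelling roughly 14 µm behind the nose, with two cilia continuing into the channel. Calibrate that distance on a few stacks, and allow for the pair merging optically. The other two cells should each have one cilium.

Do not settle doubtful cases by cilium count alone, since the unfilled putative AWA also has two. Channel position and sheath entry order are unreliable even between sides of one worm.

The legend should call the homologies provisional. The ultrastructure rests on very few animals, and ADL is better supported than ADF. Dauers would need their own map.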